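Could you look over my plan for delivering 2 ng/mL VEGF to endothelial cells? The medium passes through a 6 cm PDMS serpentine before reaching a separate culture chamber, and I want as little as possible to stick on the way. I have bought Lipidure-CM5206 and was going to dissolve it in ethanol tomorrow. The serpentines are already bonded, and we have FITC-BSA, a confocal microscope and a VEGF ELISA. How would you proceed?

Change the solvent first. Applied from ethanol alone, that polymer may leave your serpentine about as sticky as it is now. Use mostly chloroform, which swells PDMS and probably lets the chains lodge within its surface.

1. Working in a fume hood, dissolve 71 mg polymer in 1 mL absolute ethanol plus 9 mL chloroform to make 0.5 wt%.
2. Try a short exposure on a spare, watching for warping or lifting. Then fill and drain the serpentines with a glass syringe and PTFE tubing, leaving the chamber disconnected.
3. Vent and vacuum-dry until shape returns and mass levels off, since leftover chloroform harms cells. Sterilise, then flush with buffer.
4. Run medium with 0.2 mg/mL FITC-BSA through bare, ethanol-coated and mixture-coated serpentines for three hours. Rinse with water and image at fixed settings. Divide each background-subtracted coated signal by the background-subtracted bare signal. Only the mixture should score well below one.

The protection should persist through ethanol cleaning and heat sterilisation. The evidence is slim and concerns albumin, so compare inlet and outlet VEGF by ELISA at 2 ng/mL.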